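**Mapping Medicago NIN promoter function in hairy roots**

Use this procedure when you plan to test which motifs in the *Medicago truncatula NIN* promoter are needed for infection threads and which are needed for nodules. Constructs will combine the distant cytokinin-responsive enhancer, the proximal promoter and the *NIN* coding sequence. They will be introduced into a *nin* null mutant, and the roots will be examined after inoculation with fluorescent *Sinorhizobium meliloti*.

1. Clone the enhancer twice, once with modest flanks and once with several kilobases of flanking DNA. Rescue alone does not validate the short version. In *Lotus japonicus nin-2* hairy roots, nodule formation survives mutation of the PACE motif with a 5-kb enhancer fragment but seems to fail with 1 kb, on pictorial evidence only. The same behaviour has not been established for Medicago, so it needs testing here.

2. Pair each length with the intact and the mutated motif. Each mutant then has a matching rescue control.

3. Transform all four constructs in a single batch. Otherwise, variation between batches could resemble an effect of length.

4. Record infection threads, total nodules and infected nodules separately, because length may matter for one process and not another.

5. Interpret each process in turn. When the lengths agree, accept the short fragment for that comparison and confirm any requirement at the native locus. When only the short mutated construct fails, switch to the long fragment and do not report the motif as essential for that process.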